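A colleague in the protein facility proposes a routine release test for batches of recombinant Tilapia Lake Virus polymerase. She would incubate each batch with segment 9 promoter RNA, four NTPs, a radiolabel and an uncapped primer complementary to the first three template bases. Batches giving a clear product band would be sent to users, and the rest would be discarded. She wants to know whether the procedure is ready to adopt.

As written, this test risks discarding good enzyme. This polymerase makes little product from the three-match primer with ATP and UTP, and none that can be seen once CTP is supplied, probably through competition, although the cause isn't settled. The two-match primer gives product in each mix. The contrast is reproducible but limited to one pair assessed visually, so she can confirm it by giving an active batch both primers in partial and complete mixes. She should remove the terminal A and adopt the test with the primer ending in two Cs.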